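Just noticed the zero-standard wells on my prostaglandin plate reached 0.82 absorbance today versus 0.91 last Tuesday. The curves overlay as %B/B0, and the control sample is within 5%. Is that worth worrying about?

No, that is normal variation between plates. A 10% shift in B0 easily comes from small differences in development time, room temperature or tracer activity, and expressing the results as %B/B0 corrects for it. Your curves overlay and the control is within 5%, so the assay is performing as it did last Tuesday. Use the data, calculating the samples against today's own standards as usual.

It would only deserve attention if B0 kept falling over several runs or dropped below the kit's stated minimum, or if the curve midpoint or control began to drift. In that case, I would suspect ageing tracer or conjugate first and try a fresh vial, followed by fresh substrate. For now, just log B0, the 50% binding concentration and the control value for each plate, which makes a real trend easy to spot.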